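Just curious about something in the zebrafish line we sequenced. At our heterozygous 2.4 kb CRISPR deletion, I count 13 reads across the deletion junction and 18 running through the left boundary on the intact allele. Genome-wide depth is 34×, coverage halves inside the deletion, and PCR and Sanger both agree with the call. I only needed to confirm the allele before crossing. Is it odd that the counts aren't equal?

No, that's well within normal sampling variation. Each read is effectively a coin toss between the two chromosomes, so with 31 informative reads you'd expect 15 or 16 from each, with a standard deviation of nearly three. A split at least as uneven as 13 to 18 happens about 47% of the time, and your total fits nicely with 34× coverage.

There can also be a slight bias towards the intact allele. Reads that cross the deletion junction with only a few bases on one side tend to be clipped and left out of the count, whereas intact reads match the reference all the way along. Chance alone is enough to explain your numbers, though. You were also right to count just one boundary, since adding both would give the intact allele two chances to be counted for the deletion's one.

With halved coverage, PCR and Sanger all agreeing, the allele is confirmed and you can set up the cross. An outcross to wild type should give about half carriers. For genotyping their fin clips, a three-primer PCR is handy, with two primers flanking the deletion and one inside it, placed to give short products of different sizes. The same assay will distinguish wild types, heterozygotes and homozygotes when you come to incross.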